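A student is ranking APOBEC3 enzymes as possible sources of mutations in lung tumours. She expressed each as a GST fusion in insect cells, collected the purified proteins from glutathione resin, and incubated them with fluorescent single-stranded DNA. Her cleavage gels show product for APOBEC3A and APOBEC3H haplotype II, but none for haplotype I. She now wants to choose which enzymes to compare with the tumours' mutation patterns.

**1. Can she drop haplotype I from her shortlist?**

No. This fusion can be active on glutathione beads yet lose all detectable activity when eluted. Her blank lane may reflect the preparation, so dropping it could discard a real candidate.

**2. What experiment should come before the ranking?**

She should capture fresh protein, wash the resin and assay it immediately without eluting, because even bound enzyme fades at 4°C. She can start with 18 µL of 50% slurry and 2 µL of 1 µM oligonucleotide, kept suspended for two hours at 37°C. She then treats the supernatant with uracil DNA glycosylase followed by alkali and runs a denaturing gel. The fraction deaminated is product/(product + remaining substrate), after background subtraction. The E56A catalytic mutant and a reaction without glycosylase should both give no product.

**3. What can she carry into the tumour analysis?**

With enzyme amounts matched on a stained gel, she can establish activity and approximate substrate preferences, though not reliable kinetic constants. The elution loss is an unquantified observation for one construct, which she can check by comparing equal protein amounts of beads and eluate from one batch.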